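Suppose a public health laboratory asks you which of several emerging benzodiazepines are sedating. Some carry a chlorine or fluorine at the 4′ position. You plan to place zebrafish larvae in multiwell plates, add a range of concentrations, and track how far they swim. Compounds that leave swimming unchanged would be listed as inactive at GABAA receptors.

That last step claims too much. Even in patch-clamped cells expressing human α1β2γ2 receptors, some 4′-halogenated benzodiazepines give flat curves, yet they inhibit the current once flumazenil is there. We don't know that fish behave this way, but we have good reason to look.

So repeat the whole concentration series for each quiet compound, with and without flumazenil. Find a bath concentration of flumazenil that blocks diazepam sedation, because a concentration from cell work may not transfer. Then compare the combination with larvae given flumazenil alone.

Of course, swimming isn't a receptor current. For a claim about receptors, patch α1β2γ2 cells using GABA near EC10. Pre-apply the compound, cover 0.96 to 3000 nM with and without 3000 nM flumazenil, and do at least four independent experiments. You are watching for current below the GABA-plus-flumazenil level. If it holds up after rundown correction, and also lies below GABA alone in the same cells, call it inhibition in the presence of flumazenil.

For today's list, write "no locomotor effect detected" and send those compounds for paired recordings.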